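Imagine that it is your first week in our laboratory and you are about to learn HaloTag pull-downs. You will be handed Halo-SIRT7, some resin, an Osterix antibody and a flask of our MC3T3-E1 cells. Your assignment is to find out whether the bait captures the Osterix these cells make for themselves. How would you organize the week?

Most of you would begin by lysing the cells. But the step that matters most comes a day earlier, when you put nicotinamide on the living culture. SIRT7 on beads catches little endogenous Osterix from untreated MC3T3-E1 cells, and it does catch it from pretreated ones. Skip that step and you could pipette perfectly and still dismiss a real partner.

So, first, split your cells into two small sets. One gets vehicle, and the other gets 10 mM nicotinamide for 24 hours. We take those numbers from primary osteoblasts, so be ready to adjust them.

Why does it help? Nicotinamide inhibits sirtuins, and the likely explanation is that the cells' own sirtuins strip off acyl groups that help the bait hold on. It might instead make more soluble Osterix available. On either account, you need living cells. An inhibitor in the lysis buffer cannot put back what has already gone.

Second, couple Halo-SIRT7 to the resin, and prepare resin carrying HaloTag alone, which tells you what sticks without SIRT7.

Third, lyse both sets, measure protein and put aside some of each as input. Remember that an input band tells you Osterix is there and says nothing about its acylation.

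Fourth, combine 500 micrograms of lysate with 30 micrograms of immobilized bait, and set up the matching controls. Leave them overnight at four degrees, with no added NAD⁺.

Fifth, wash five times, elute and blot. Take away the HaloTag-only signal, then divide by the input from that same lysate.

Someone may offer you HEK293T lysate with overexpressed Osterix for practice. That prey binds strongly without treatment, so it lets you rehearse the handling but cannot vouch for your MC3T3-E1 lysate. When you fill in your calendar, write nicotinamide on the day before harvest.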